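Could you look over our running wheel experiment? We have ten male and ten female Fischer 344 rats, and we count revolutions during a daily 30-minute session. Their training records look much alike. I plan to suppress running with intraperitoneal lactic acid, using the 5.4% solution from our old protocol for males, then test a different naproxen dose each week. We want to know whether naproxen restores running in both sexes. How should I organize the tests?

Choose the acid concentration separately for each sex first, and keep the 5.4% solution away from the females. Similar training records say little about sensitivity to acid. In brain self-stimulation, females of this strain can be about as depressed by 1.8% as males are by 5.4%. One 5.4% injection can nearly stop their responding and leave it low two weeks later, which would harm your animals and spoil subsequent tests. Giving everyone 1.8% could instead make naproxen look male-specific because the males faced a milder challenge.

The evidence is thin, especially on recovery, and other laboratories' results are mixed. Running may also have a different ratio, so check it in your own rats.

1. Establish each rat's baseline. A reasonable starting criterion is five sessions within 15% of its mean count.
2. With approved humane endpoints, pilot saline and ascending acid concentrations at 1 ml/kg in a few rats per sex. Start at or below 0.9%, allow recovery between injections, and stop when running is clearly but partly reduced.
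3. Calculate percent depression as 100 × (baseline revolutions − test revolutions) / baseline revolutions.
4. Select one concentration per sex that gives similar, partial depression. This is the step that most affects your conclusion.
5. Before every retest, confirm that the rat has regained its original baseline. A week's wait does not guarantee this, and resetting the baseline would hide lasting depression. Refer rats that stay low to the veterinarian.
6. Counterbalance vehicle and naproxen doses, and include naproxen without acid. Check reversibility with ketoprofen at 3 mg/kg subcutaneously, 30 minutes before acid.
7. Analyze the sexes separately, since different concentrations are confounded with sex. Report each drug effect with its acid concentration and the depression under vehicle.

Matching the loss of running makes the behavioral challenges comparable, but it does not establish equal pain or inflammation.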